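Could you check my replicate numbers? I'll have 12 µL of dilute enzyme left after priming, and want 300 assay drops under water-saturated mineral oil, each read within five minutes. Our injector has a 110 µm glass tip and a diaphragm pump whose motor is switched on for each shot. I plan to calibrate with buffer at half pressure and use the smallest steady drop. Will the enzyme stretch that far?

Evaporation is the usual fear, but five minutes under saturated oil makes it negligible.

Your budget depends more on a drive that starts from rest and must clear a barrier before anything moves. A weak drive in that position tends to cross late and inconsistently, so it becomes dependable only when left on long enough to deliver a lot.

That is probably what happens as your pump builds pressure against surface tension at the tip. At reduced pressure, expect steady drops no smaller than 45–50 nL. Three hundred would consume up to 15 µL, leaving you short of replicates.

The smallest repeatable drops come from maximum pressure with pulses of 10 ms or less. Start at 10 ms with buffer and shorten by 1–2 ms until shots fail or scatter jumps, then go back to the last stable setting. About 25 nL is a reasonable target, needing 7.5 µL altogether. That size comes from one device, so photograph fresh drops, looking for diameters near 363 µm, before committing to all 300.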